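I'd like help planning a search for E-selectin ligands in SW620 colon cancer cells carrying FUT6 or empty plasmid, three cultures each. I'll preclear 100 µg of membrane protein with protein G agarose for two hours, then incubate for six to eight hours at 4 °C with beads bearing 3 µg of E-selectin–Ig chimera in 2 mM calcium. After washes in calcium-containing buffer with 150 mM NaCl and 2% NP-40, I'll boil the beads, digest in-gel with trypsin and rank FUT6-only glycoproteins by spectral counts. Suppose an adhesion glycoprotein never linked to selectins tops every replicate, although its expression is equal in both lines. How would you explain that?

E-selectin is a calcium-dependent lectin that recognizes sialylated, fucosylated glycans such as sialyl Lewis X, which many different proteins can carry. FUT6 completes that structure by adding α1,3-linked fucose to sialylated lactosamine chains in the Golgi. A protein can therefore become a ligand with no change in its abundance, and your pull-down selects for exactly that change in glycosylation.

Could the top hit simply stick to agarose, protein G or the Ig portion? Preclearing removes much of the bead-binding material, and, more decisively, both lysates contain equal amounts of the candidate and meet the same reagents. A sticky protein would appear in both sets and never make your FUT6-only list.

It could also ride along on a true ligand. For that, it would need a complex that survives washing in 2% NP-40 and 150 mM salt, and it would have to outscore its own carrier every time. Some tight complexes do survive, and large proteins yield more spectra, but passengers are usually recovered less well than the proteins holding them. That is a much less likely account of a consistent top hit that is itself a surface glycoprotein.

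The best explanation is that you have found a new E-selectin ligand. The protein is present in both lines with suitable acceptor glycans, and FUT6 converts these to sialyl Lewis X, allowing capture. Its lack of any previous link to selectins is unsurprising, since ligand activity depends on the enzymes of the cell making it.

Take it forward as your lead. The natural next step is to immunoprecipitate it from both lines and probe the blot with E-selectin–Ig. Expect equal amounts of protein, with strong selectin binding only in the FUT6 sample and loss of that binding in EDTA.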